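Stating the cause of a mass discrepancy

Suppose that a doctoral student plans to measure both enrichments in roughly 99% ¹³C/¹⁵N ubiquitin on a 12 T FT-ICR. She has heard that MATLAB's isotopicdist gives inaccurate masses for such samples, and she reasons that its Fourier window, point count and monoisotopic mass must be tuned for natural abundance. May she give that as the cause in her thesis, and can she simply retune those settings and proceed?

She may state the effect, but she should offer her explanation only as a possibility. With its abundances edited to nearly complete labeling, isotopicdist can displace peaks by over 5 ppm for peptides and over 15 ppm for intact proteins. A well-calibrated 12 T FT-ICR measures fully labeled ubiquitin within 1 ppm, so the calculation can be less accurate than the measurement.

The Fourier settings are a plausible culprit, but the abundance edit itself could be responsible, and the question is unsettled. Retuning therefore guarantees nothing. Fortunately, she can validate any version of the code without knowing the cause.

1. Calculate the exact fully labeled mass as M + 1.0033548 × C + 0.9970349 × N, where M is the unlabeled monoisotopic mass in daltons and C and N are the atom counts. Ubiquitin's 378 carbons and 105 nitrogens add 483.9568 Da.
2. Simulate complete labeling and compare the lightest peak with that mass. At this size, 1 ppm is about 0.009 Da.
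3. At 99% enrichment, compare the simulated centroids with those from js-emass, which calculates them directly.
4. Keep the code if both comparisons agree well within 1 ppm. If either misses by about 1 ppm or more, adopt js-emass and repeat step 2.
5. Using spectra calibrated to 1 ppm, search both enrichments in increments of 0.1 percentage point. Match peaks within 1 ppm and choose the lowest root-mean-square intensity error.
6. For digests, favor large, intense peptides, and distrust minima on the grid boundary.

The narrow tolerance is essential. Replacing some ¹³C with ¹⁵N leaves the envelope looking the same and shifts its centroids only slightly. At 5 ppm a false pair can outscore the true one, and even 2 ppm admits a wide range.

She should report whatever offset her own test shows, describe the Fourier explanation as a hypothesis, and fit only with code that passes.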